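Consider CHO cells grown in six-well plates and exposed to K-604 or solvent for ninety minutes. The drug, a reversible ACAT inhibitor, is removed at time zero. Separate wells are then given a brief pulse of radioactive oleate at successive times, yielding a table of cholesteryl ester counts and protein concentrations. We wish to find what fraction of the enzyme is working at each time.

The rate of ester formation depends jointly on the amount of active enzyme and on the cholesterol within its reach. With the fatty acyl supply held constant, write v = k × E × f(C), where E is active enzyme and f(C) rises with local cholesterol until it saturates. Using t for treated and s for solvent gives

vt/vs = (Et/Es) × [f(Ct)/f(Cs)].

We want Et/Es, which equals the measured ratio only when the bracket equals one. Even a few minutes of inhibition leaves extra cholesterol near ACAT, making the bracket larger. If it were two, half the enzyme would look like full recovery, and full recovery would look like 200%. Neither protein nor whole-cell cholesterol tracks this local pool, so neither cancels the term.

We must instead force the bracket to one by giving both samples the same saturating substrate.

1. Collect triplicate wells before removal and 15, 30, 60, 90 and 120 minutes afterward, washing both groups alike.
2. Disperse the original membranes in 75 µL per well of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors. Measure protein.
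3. Fix C by vortexing 10 µL lysate into 100 µL mixed micelles of 11.1 mM phosphatidylcholine, 9.3 mM taurocholate and 1.8 mM cholesterol. Allow five minutes on ice.
4. Supply about 10 nmol labeled oleoyl-CoA on albumin, and shake for exactly ten minutes at 37°C.
5. Extract with 2:1 chloroform:methanol plus 50 µg cholesteryl oleate. Run TLC in petroleum ether:diethyl ether:acetic acid (90:10:1), and count the ester band.
6. Compute v = (sample dpm − blank dpm)/(dpm per pmol × minutes × mg protein assayed). Now vt/vs estimates Et/Es.

The derivation assumes linearity with time and protein, which needs checking. It also assumes that preparation preserves inhibition. K-604 inhibition does persist through detergent and dilution, as a dose series harvested without washout should confirm.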